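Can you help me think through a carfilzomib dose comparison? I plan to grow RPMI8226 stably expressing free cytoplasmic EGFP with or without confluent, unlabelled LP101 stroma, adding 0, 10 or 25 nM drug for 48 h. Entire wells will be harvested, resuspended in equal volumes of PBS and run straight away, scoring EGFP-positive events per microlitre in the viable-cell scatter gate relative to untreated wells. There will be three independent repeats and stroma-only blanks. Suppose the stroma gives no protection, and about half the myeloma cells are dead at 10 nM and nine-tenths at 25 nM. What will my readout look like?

Your readout depends on a killed cell dropping out of the count, so the first thing I would consider is whether dead cells could stay green and remain in the viable gate. Free cytoplasmic EGFP is soluble and leaks out once the membrane fails. Apoptotic cells also shrink, change side scatter and fragment, so a dead cell has to slip past two filters. Some early apoptotic cells will pass both, but after 48 hours of carfilzomib most killed cells should be well beyond that stage. To make 50% survival read as 70%, two-fifths of the dead cells would have to retain both normal scatter and fluorescence, which is implausible. If, for illustration, one in twenty did, you would read about 53% and 15%, leaving the interpretation unchanged.

The other concern is that stroma could distort the count by holding on to myeloma cells or picking up green debris. Harvesting the entire well recovers the adherent myeloma cells, and any modest proportional loss to clumps largely cancels when each culture condition is compared with its own untreated wells. Engulfed EGFP is quenched and degraded in acidic compartments, so stromal cells should remain much dimmer than your expressing line. Your stroma-only blanks cover their ordinary autofluorescence. Because you count events per microlitre in equal volumes, unlabelled stromal cells do not dilute the result as they would a percentage of total events.

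You should therefore see about 100%, 50% and 10% of the untreated count at 0, 10 and 25 nM, with essentially overlapping curves with and without LP101 and almost no positive events in the blanks. The treated values could be somewhat lower if the survivors also divide less than the controls, since you are measuring viable cell yield. The killing will appear as a loss of bright events from the gate, with more dim, low forward scatter material outside it.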